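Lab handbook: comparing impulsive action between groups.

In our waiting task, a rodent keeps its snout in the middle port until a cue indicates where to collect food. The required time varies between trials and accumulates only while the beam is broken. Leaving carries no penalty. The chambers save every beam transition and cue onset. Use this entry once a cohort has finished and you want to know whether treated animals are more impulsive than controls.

1. Remove sensor flicker and prolonged disengagement, setting cutoffs blind to group. Check video, because harsh filtering erases real responses.
2. Score pre-cue food-port entries as false alarms. These capture only completed responses.
3. Score quick pre-cue withdrawals and returns without a food-port visit as premature initiations. These canceled responses are several times more common, so ignoring them can hide an impairment.
4. Divide each animal's counts by its trials, excluding correction trials. Count every event, since withdrawals can recur.
5. Report both as main outcomes, separating short and long holds, because easy trials can dilute differences.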